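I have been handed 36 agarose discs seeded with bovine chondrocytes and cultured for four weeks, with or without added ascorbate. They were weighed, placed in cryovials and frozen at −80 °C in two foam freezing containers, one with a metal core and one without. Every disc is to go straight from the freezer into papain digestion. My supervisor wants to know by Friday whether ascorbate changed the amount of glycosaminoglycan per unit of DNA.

Do the two containers matter here? They would if I needed the chondrocytes to recover. Passive containers sold for the same rate can differ about threefold in cooling time, and cells cooled too quickly may look healthy the next day, then stall or die. For discs returning to culture, I would log a dummy vial first and follow recovery for four days.

These discs are going into papain, though. Their matrix and DNA were made before freezing, and digestion will destroy the cells anyway. There is no recovery period in which delayed injury could alter either quantity, so I can run the assays as usual.

I will digest each disc whole, measure sulfated glycosaminoglycan with dimethylmethylene blue against chondroitin sulfate standards, and measure DNA with a fluorescent dye against DNA standards. I will prepare the standards in matching digestion buffer and include a cell-free agarose blank. After correcting for dilution, I will divide glycosaminoglycan by DNA for each disc and report the difference between groups with its confidence interval.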